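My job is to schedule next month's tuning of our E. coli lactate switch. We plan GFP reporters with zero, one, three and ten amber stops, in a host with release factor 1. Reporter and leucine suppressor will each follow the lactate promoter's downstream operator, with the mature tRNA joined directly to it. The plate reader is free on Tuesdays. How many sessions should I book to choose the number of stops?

Before counting plates, I should write out what each gene actually makes. Both RNAs start with a piece of regulatory sequence. A message can usually live with that, but an RNA that has to fold and be recognised in its own right may not, and I can't count on cellular enzymes to clear away something I added.

The vulnerable one here is the suppressor. I'd have trusted RNase P, and I'd have been wrong: this operator on its 5′ end kills its activity, although I can't say why processing doesn't suffice. Every reporter with stops would be nearly dark. My table would show splendid leak reduction and almost no retained signal, and I might conclude that even one stop costs too much.

So cloning goes into the calendar first. The operator stays, followed by a hammerhead ribozyme that cuts flush with the tRNA's first nucleotide. I need its 5′ arm complementary to the start of the tRNA, and no linker. That arrangement is known to revive the suppressor. A native leader has never been checked, so I won't hang dates on it.

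I'll book four Tuesdays, with the last three for independent repeats of the series. They go ahead only if the first, using one stop and a constitutive suppressor as a positive control, shows the ribozyme cassette inducing well above the direct fusion.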